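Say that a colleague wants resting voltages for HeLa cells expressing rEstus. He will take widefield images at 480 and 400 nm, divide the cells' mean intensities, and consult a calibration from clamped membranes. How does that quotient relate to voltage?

After background subtraction, membrane fluorescence gives R = M480/M400. Internal spots adding S only at 400 nm change this to M480/(M400 + S) = R/(1 + S/M400). The quotient falls, mimicking depolarization.

Such spots can occur in rEstus-expressing cells, so he should check his own. He should inspect both channels, select identical spot-free rim pixels in each, subtract background, and compare that ratio with the whole-cell value. If they agree, either region serves. If the whole-cell value is lower, he should first try rims for both calibration and measurement.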